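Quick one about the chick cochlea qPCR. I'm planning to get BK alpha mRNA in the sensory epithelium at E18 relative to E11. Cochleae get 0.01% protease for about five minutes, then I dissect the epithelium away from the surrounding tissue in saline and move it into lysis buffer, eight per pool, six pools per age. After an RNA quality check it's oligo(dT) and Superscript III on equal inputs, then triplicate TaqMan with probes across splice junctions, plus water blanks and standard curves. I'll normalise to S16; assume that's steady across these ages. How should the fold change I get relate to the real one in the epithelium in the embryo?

Relative qPCR measures BK alpha transcripts per S16 transcript in whatever reaches the lysis buffer. Losses in extraction and reverse transcription that affect both ages alike cancel in the ratio, and your standard curves cover amplification efficiency. That leaves the question of whether the tissue changes between embryo and tube. The cells are alive during protease treatment and dissection, so could handling shift the message? It would have to make or destroy a substantial share of BK alpha mRNA within minutes, and do so differently at the two ages. Immediate early genes such as Fos can move that quickly, but a channel transcript from a long gene generally turns over across hours. Five minutes of dilute protease acts mainly on extracellular proteins, and both ages get the same treatment.

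With S16 steady, your fold change should therefore be a good estimate of the real one in the epithelium. Average the triplicates, calculate the efficiency-corrected E18/E11 ratio, and take its confidence interval from the six pools per age.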